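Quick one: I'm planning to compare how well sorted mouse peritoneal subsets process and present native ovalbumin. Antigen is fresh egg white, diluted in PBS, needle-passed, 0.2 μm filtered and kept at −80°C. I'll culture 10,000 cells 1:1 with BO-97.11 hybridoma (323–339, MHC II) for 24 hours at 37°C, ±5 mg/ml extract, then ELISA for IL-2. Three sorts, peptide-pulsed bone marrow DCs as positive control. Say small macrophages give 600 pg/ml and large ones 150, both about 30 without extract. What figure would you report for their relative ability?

Subtracting background gives 570 versus 120 pg/ml, a ratio of 4.75. Could ovalbumin fragments be loading straight onto surface MHC II and bypassing processing? That would need appreciable breakdown of the protein, but ovalbumin in fresh egg white is essentially intact, egg white is rich in protease inhibitors, and needle shearing, filtering and freezing won't cleave it into peptides. It's reasonable to read the response as uptake, processing and presentation. Calculate the ratio within each sort and give the spread across the three. On these numbers, I'd report that small macrophages present native ovalbumin better, eliciting roughly five times as much IL-2 as large ones at 5 mg/ml extract.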